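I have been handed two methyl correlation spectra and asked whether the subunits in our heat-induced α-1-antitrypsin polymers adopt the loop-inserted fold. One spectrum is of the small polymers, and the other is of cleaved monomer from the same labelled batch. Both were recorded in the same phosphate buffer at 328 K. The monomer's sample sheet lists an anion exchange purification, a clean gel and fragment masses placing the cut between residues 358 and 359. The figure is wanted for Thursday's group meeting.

I should use this monomer as it stands and do the ordinary shift comparison. A cleaved reference misleads when its inserted strand is too short, as happens after Glu-C cuts at P5–P4. The four missing residues then disturb methyls at the foot of sheet A by up to about 0.3 ppm, and the polymer gets the blame. In that case I would sacrifice protein to a chymotrypsin digest.

Here, though, the bond between 358 and 359 is P1–P1′. The strand is already complete, and another digest would only give me the same species. Buffer and temperature agree too.

I will pair up peaks lying within 0.05 ppm in ¹H first, then consider any larger moves against the structure. Next I will compute Δδ = √[ΔδH² + (ΔδC/4)²] and colour the model by it. If the spectra agree closely, I will report that the subunits have the inserted fold. Any clear differences deserve attention as possible polymer features. My caption will say that this addresses linkage only indirectly.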